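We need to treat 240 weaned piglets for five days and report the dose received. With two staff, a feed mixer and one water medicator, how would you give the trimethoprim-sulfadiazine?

I'd use the water medicator, since newly weaned piglets drink more reliably than they eat. The usual dose is 25 mg/kg sulfadiazine plus 5 mg/kg trimethoprim daily, but check your label.

- Beforehand, weigh by pen, measure 24-hour water use and calibrate the medicator.
- Make fresh stock daily, prime the lines and shut off other water. Trial the dilution in a jug, because trimethoprim can precipitate. Even uniform-looking stock may deliver little of it, so assay both drugs at the drinkers in a trial run, and use weaker stock at a higher injection rate if needed.
- Record stock used, water and headcount daily, freeze drinker samples from across each day for assay, and reweigh afterwards.

Report each drug's measured drinker concentration times daily water use, divided by total liveweight, as group mean mg/kg/day, noting that it includes spillage, which bowl drinkers reduce. Mark an unassayed drug "not determined", footnoting its nominal dose.

Use feed if the product won't stay dissolved and everyone is eating. Inject piglets too ill to drink.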